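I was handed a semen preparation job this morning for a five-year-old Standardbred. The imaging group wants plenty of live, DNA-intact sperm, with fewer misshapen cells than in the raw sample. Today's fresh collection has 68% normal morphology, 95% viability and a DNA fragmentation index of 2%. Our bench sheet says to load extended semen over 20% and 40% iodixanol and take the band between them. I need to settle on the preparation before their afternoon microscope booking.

I should use the two layers on the bench sheet. That arrangement causes trouble when an ejaculate contains a substantial share of dead or fragmented sperm, because those cells settle on the 40% cushion together with the good ones. It then takes a 30% layer to divide them. With 95% viability and 2% fragmentation, this collection has almost none of that population to remove, and an extra boundary would cost some usable cells for little gain.

What I need to reduce is the malformed fraction. Many of those cells are light enough to stay above 20%, so the existing layers already address it, although I do not expect them to catch every abnormal form.

I will put 20% over 40%, add the extended semen, and spin at 1,000 × g for 20 minutes at room temperature. After drawing off the upper material, I will collect the interface. Handling can harm sperm, so I will do the normal count and check viability, motility and morphology before passing the tube along.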